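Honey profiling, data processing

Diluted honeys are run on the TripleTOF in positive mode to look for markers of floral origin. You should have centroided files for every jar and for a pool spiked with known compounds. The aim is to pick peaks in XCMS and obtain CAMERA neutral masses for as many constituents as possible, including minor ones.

Most people would first lower `snthresh`. That cannot restore traces already removed by centWave's prefilter, which requires three scans reaching 100.

1. Start with `prefilter = c(0, 0)`. The default can keep protonated ions yet discard most of the adducts and fragments CAMERA must pair them with.
2. Use `groupFWHM`, and relax or skip `groupCorr` if it separates known pairs, because true partners can differ in shape.
3. Compare the prefilter on and off, since its effect depends on intensity scale. Choose settings that preserve the spiked compounds' companions seen in raw spectra.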